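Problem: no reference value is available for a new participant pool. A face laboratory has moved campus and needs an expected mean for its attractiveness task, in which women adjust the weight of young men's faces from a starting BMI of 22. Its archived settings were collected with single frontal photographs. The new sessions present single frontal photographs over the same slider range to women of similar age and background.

Most people would start with the archived mean, and here that is the right choice. Borrowing an optimum becomes risky when the stimulus format changes: 3D heads seen from the front and in half-profile can be set around one and a half BMI units heavier than frontal photographs. Both sets of sessions here use frontal photographs, and switching between similar rater groups usually makes little difference. Use the archived mean without correction, then compare the new mean and its confidence interval with it as usual.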